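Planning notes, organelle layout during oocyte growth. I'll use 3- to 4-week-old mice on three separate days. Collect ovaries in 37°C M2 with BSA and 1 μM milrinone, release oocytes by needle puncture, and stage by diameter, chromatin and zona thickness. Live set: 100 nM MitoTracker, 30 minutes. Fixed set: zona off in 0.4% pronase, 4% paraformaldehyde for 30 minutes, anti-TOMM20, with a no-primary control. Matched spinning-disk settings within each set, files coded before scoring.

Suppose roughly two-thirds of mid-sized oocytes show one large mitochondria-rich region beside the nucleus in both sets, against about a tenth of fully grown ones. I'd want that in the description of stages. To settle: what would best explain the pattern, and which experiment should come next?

MitoTracker accumulates according to membrane potential, whereas TOMM20 marks the outer membrane regardless of activity. Agreement between them means that mitochondria really are concentrated there, and the live set excludes pronase and fixation as causes. Milrinone holds meiotic arrest, so the fully grown cells are not rearranging for maturation.

Both sets share needle release. Could that make the cluster? Puncture tears the follicle, but the oocyte comes out within its zona and stays in warm medium. To explain this result, a brief disturbance would have to gather mitochondria over tens of micrometres into one mass, consistently beside the nucleus, while largely sparing fully grown cells from the same dish. Injury would more plausibly give scattered clumps, poor dye uptake and visibly degenerating cells. Release is therefore an unlikely explanation.

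The best reading is a real, stage-dependent arrangement in which mitochondria gather beside the nucleus during growth and disperse as growth finishes. It goes into the stage description as a juxtanuclear mitochondria-rich region in about two-thirds of mid-sized and a tenth of fully grown oocytes, with counts given for each day.

Next I'll ask what holds it together. I'll image mid-sized oocytes live in nocodazole, latrunculin or vehicle, then follow them after washout. Dispersal and re-formation would identify the filament system that maintains it. Co-staining fixed cells for ER and Golgi will show which other organelles it contains.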